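A microbiologist naturally assumes that extra sugar will, at worst, go uneaten. Yet bifidobacteria fed a milk oligosaccharide can grow to a lower density at the usual concentration than at a much smaller one. The reason is unknown, but the pattern is widespread: an ingredient supplied liberally for safety can reduce the result it was meant to guarantee.

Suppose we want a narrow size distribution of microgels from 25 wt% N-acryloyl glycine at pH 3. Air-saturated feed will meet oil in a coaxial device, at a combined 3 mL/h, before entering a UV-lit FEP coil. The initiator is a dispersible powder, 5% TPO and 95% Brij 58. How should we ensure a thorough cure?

Here the tempting safety margin is extra initiator against oxygen. The powder corresponds to the sugar, and the yield of correctly sized particles to culture density. As little as 0.1 wt% can make diameters vary widely, probably because the accompanying surfactant shifts drop formation from dripping to jetting.

Begin instead with the least powder that gels, or 0.001 wt% if there are no screening data. Mix 10 mg into 10 g of water and use 10 mg of that per gram of feed. Despite the dissolved oxygen, this cures 25 wt% monomer in about 20 minutes, so illuminate 1 mL of coil. Check sizes by microscopy and conversion by FTIR, and meet any undercuring first with a longer exposure.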